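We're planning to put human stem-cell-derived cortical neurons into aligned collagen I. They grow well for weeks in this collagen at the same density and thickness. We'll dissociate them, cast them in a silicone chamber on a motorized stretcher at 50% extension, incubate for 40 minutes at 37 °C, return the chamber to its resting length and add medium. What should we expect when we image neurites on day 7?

The usual fear in three-dimensional culture is poor oxygen supply, but your cells already thrive at this density and thickness.

What is new for them is a large change of shape imposed after their surroundings have solidified. While a fibrous material is still assembling, its pieces can reorient in the liquid between them. When it has knitted together, it buckles under compression and probably delivers damaging stress to anything embedded in it.

After 40 warm minutes your collagen should be set, so I'd expect buckled fibrils and a wrinkled surface. I also suspect you'll find sparse neurites and many dead cells. Embryonic hippocampal neurons mostly die by day 3 when a set gel is released from 50%, although they appear viable at two hours. That evidence is qualitative and comes from one neuron type, so yours may differ. If they don't, you could wrongly decide that human neurons dislike aligned collagen.

I would program the return for the moment short fibrils first appear, which lets hippocampal neurons survive the very same strain. Load ice-cold, hold for roughly five minutes at room temperature, return to resting length, and then warm for 30 minutes. Use labelled collagen to find the shortest hold that gives good alignment, which will run perpendicular to the stretch. An extension of 30–40% is enough, but don't count on that reduction to make late release safe. To settle the matter for your cells, compare early-release, late-release and unstretched gels on day 3 or later, with both live/dead staining and a metabolic assay.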